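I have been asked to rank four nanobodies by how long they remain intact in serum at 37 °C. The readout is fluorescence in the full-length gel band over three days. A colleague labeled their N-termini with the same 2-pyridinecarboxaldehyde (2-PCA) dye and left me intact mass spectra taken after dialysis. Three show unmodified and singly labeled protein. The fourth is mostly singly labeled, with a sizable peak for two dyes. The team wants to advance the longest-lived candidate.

That second dye survived dialysis on a chain with only one N-terminus. Some dye is therefore attached elsewhere, and the singly labeled peak could include molecules carrying only the misplaced one. I cannot simply blame lysine, because 2-PCAs can form persistent adducts without it.

This threatens the ranking. A band fades when its dye detaches as well as when its protein is cut, and the same reagent can leave different proteins at very different rates. I need a dependable conjugate of each nanobody first.

I will confirm free termini and check for proline at position two, which excludes 2-PCAs and triazolecarbaldehydes. Then I will try all four proteins with several 2-PCAs, a triazolecarbaldehyde and an oxazoline, remembering that the oxazoline can hit lysines. Each tube gets 50 µM protein and 100 equivalents of reagent in pH 7.5 phosphate for 23 hours at 37 °C.

I will collect spectra on both sides of a 24-hour dialysis at 4 °C, flagging 2-PCA species 18 Da heavier than the dehydrated product. My yield is singly modified intensity over the summed intensity of every form, unmodified included, with multiple labeling tallied separately. Wherever extra labels persist, I will map the single label by digestion and tandem mass spectrometry or switch reagents.

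The crucial control is label loss without serum. I will follow each conjugate at 4 °C and 37 °C for up to a week, under dialysis because reattachment would hide the loss, and compute 1 − (current labeled fraction / initial labeled fraction). Since serum is full of competing proteins, I will also challenge aliquots with 1,000 equivalents of a dipeptide.

Each nanobody gets the reagent that leaves the most single, terminal label on day three. What is known rests on a few model proteins with short glycol tags, so I will recheck with our dye before ranking anything.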